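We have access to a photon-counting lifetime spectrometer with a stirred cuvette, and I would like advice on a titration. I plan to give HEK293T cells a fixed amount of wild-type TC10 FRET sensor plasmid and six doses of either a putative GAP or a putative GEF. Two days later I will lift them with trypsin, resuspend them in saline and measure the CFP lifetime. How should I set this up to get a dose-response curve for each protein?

The two curves need different cell preparations. Measure the GAP in attached cells and use the cuvette for the GEF. In HEK293T cells, overexpressed TC10 sensor sits near its maximum until trypsinization sends it to baseline. Your GAP curve could therefore be flat even if the protein works well. Lifetime measurements are just as vulnerable as intensity ratios, because the sensor's state has changed.

1. Begin with wild-type, constitutively active and inactive sensors, each measured attached and trypsinized. The drop is established only for this sensor and line, and its exact cause is unresolved, so confirm it with your construct.
2. For each preparation, locate the wild type using mean donor lifetimes: (τ_inactive − τ)/(τ_inactive − τ_active). More FRET shortens the lifetime. A value near one suits the GAP, and one near zero suits the GEF.
3. Transfect both series, balancing total DNA with empty vector. Include sensor alone, the mutants and a sensor-free blank. Add p190RhoGAP and Rap1GAP1 to the GAP series as positive and negative controls.
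4. Grow the GAP series on coated glass and read it in place at about 48 hours on a lifetime microscope, looking for a longer lifetime. If you have no such microscope, use widefield imaging and look for a lower background-subtracted YFP/CFP ratio. A chilled suspension is not a safe substitute.
5. Trypsinize the GEF series as planned and look for a shorter lifetime.
6. Plot the change from sensor alone against dose, using at least three independent transfections. If possible, repeat with the isolated catalytic domains.

Do not interpret a flat GAP curve if the starting activity was at baseline or p190RhoGAP had no effect. Even a clean dose response leaves open whether either protein acts directly on TC10.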